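The S94A mutant of the gene regulator YAP is meant to tell you whether a response requires its partner TEAD. I mention it, as you begin your project, because the altered surface also serves another partner, SRF. In mammary cells the mutant can lose responses that actually grow stronger when TEAD itself is depleted.

Plant biologists face something similar when they silence BAK1 to ask whether it helps the receptor SOBIR1 signal. Signalling drops, but so does the quantity of overexpressed receptor, perhaps through lost stability. In both fields the tool cuts more widely than its label says, and the labelled function looks more necessary than the experiment has shown.

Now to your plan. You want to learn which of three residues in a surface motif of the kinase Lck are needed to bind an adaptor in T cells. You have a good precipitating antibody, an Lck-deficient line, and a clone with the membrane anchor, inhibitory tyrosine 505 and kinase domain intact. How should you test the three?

Alanine substitution is the natural tool, and its label would read "contact removed". What SRF binding is to YAP, and receptor supply is to the leaves, the balance between open and closed Lck could be to you. Tip it towards closed, and an irrelevant residue might seem indispensable. Depleting the partner or measuring abundance, which help in those cases, wouldn't expose this.

We know that an alanine can destroy binding through extra phosphorylation at a distant inhibitory site, because GEF-H1 S399A does so through S886. For your mutants I only suspect it. Make each on both wild-type and unphosphorylatable Y505F Lck, and run all eight constructs together. Measure adaptor and phospho-Y505 against precipitated Lck, comparing singles with wild type and doubles with Y505F. Please call a residue necessary only if its mutant folds and still fails to bind with that brake removed.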